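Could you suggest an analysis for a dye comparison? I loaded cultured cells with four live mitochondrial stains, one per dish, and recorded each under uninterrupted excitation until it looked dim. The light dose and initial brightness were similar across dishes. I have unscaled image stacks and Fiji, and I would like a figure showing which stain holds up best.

Build the figure around signal that remains in mitochondria. Illuminated mitochondria can release dye into the endoplasmic reticulum (ER), where it still glows. Simply outlining cells therefore rewards leaky stains and can reorder your results.

Lightly smooth a copy of each stack and apply Otsu thresholding afresh at every frame. Check throughout that the masks keep faint mitochondria and reject ER, and stop the curve when they fail. On the originals, measure mean intensity in the mask (M), the entire cell (C) and a cell-free patch (B).

Your main panel should show M − B divided by its first-frame value, with C − B treated likewise beside it. Rank by frames to 20% mitochondrial loss and by the fraction left at the end.

Add a leakage panel showing (O − B)/(M − B), where O is cytoplasm beyond a slightly enlarged mask. An upward trend suggests escape, which an ER marker can confirm. Score swelling separately as frames until tubule width at half maximum grows by a quarter.

This masking scheme is only a practical suggestion, so verify the order with slightly different thresholds.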